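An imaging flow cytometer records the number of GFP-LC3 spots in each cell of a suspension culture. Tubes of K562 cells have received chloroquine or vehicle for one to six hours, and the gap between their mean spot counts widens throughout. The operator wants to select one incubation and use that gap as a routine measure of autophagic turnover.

Write the mean count as A + N, autophagic spots plus other labelled structures. Chloroquine can change both, so subtracting vehicle gives

Δ(wild type) = ΔA + ΔN.

Wild-type data cannot separate these terms. In a matched line carrying the same reporter but unable to form autophagosomes, A = 0, so Δ(null) estimates ΔN.

Therefore, run both lines through the time course. The earliest usable incubation has impaired lysosomes and reproducibly positive Δ(wild type). The window closes when Δ(null) departs from zero. Choose between these times, even if the block remains partial.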